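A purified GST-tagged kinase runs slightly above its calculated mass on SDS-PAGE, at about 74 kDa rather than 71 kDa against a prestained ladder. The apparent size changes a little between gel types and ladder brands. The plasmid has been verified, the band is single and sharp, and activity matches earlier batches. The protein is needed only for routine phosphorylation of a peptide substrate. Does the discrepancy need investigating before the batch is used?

No, the batch is fine to use. A 3 kDa difference at 71 kDa is about 4%, well within the accuracy of SDS-PAGE. Prestained markers give only approximate sizes because the attached dye alters their migration differently in each buffer system, which explains the variation between gels and brands. The protein's own charge, and any autophosphorylation during expression, can also slow it slightly.

The verified plasmid, single sharp band and matching activity are better evidence than apparent mass. Record the size along with the gel and ladder used, and keep an aliquot to run beside the next batch.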